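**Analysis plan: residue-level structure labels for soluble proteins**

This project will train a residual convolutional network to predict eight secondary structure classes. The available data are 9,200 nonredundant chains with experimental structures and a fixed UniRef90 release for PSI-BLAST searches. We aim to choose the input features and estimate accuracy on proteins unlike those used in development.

**Primary input.** Each residue will receive its one-hot encoding and 40 raw log-odds scores, 20 from round 1 and 20 from round 2. The customary third-round profile can be roughly two points less accurate, probably because it absorbs distant homologs with different local structure. We will omit the sigmoid, which compresses strong scores, although its effect should be minor.

**Searches.** Full sequences will be run with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` and `-out_ascii_pssm`, permitting 10,000 hits at the conventional inclusion E-value of 0.001. A pilot will confirm that both profiles are saved. Searches that converge early will contribute their first profile twice.

**Validation.** Because evidence across laboratories is inconsistent, we will compare the stack against each component round, and raw against sigmoid scores. Uncertainty will be assessed with five seeds and chain-level bootstrapping. If sparse hits are common, we will try appending round 3 on a subset.

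**Final assessment.** The selected model will be scored once on chains below 25% identity to all training and validation chains.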